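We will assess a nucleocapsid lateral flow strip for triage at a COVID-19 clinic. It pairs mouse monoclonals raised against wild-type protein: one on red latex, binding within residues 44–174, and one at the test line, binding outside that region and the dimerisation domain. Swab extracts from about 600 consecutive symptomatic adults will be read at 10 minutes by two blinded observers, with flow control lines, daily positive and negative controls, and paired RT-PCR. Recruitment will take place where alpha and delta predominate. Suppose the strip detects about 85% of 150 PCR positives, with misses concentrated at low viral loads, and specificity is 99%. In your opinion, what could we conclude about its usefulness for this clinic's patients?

Your antibodies were raised against wild-type protein, while your patients will mostly carry variants, so epitope changes are worth considering. Delta's D63G lies within the latex antibody's binding region. The capture antibody presumably binds the linker or a terminal arm, where alpha and delta also carry substitutions, including at residue 203. Losing either interaction would break the sandwich, and a flow line or wild-type positive control would not reveal it.

However, a substitution within a broad mapped region need not touch the actual epitope, and your comparison with PCR measures performance on the variants themselves. Failure to recognise a common lineage would produce misses even at high viral loads and, if it accounted for a third of infections, cap sensitivity near 67%. Detecting 85%, with misses mainly at low loads, argues strongly against that. A modest affinity loss remains possible, but its cost is already included in your result.

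PCR also detects RNA at levels where little antigen is present, both early and late in infection. That fits your pattern of misses, although it means you cannot assume that the missed patients are all past being infectious. Because you are recruiting consecutive symptomatic patients, their viral loads should represent those the strip will meet in this clinic.

I would conclude that the strip is useful for rapid triage here. You would expect about 128 true positives, 22 false negatives and four or five false positives, with a 95% interval for sensitivity of roughly 78–90%. At your 25% prevalence, positive predictive value is about 97% and negative predictive value about 95%. A positive result justifies immediate management as COVID-19, while a negative leaves about a one-in-twenty chance of infection and warrants PCR and continued precautions where a miss would matter. Performance would need rechecking for new variants or asymptomatic screening.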